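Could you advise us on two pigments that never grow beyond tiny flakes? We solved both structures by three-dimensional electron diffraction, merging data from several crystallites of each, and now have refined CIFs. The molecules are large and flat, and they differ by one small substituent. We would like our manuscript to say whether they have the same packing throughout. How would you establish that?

Packing comparisons work on coordinates, so electron diffraction models need the same checks as X-ray models. Plan on using two programs, since either can overstate a resemblance.

Begin in XPac, selecting equivalent core atoms and keeping the standard tolerances. If it finds a 3-D construct, look for molecules left out. It can reach that verdict using just every second molecule, and its dissimilarity index, x, ignores the rest.

Next, open Crystal Packing Similarity in Mercury and permit molecular differences, with initial tolerances of 20% and 20°. The most important change is to raise the cluster from 15 molecules to at least 20, preferably 30 for your flat pigments. Fifteen can fit inside a double layer and agree perfectly although the next layer is displaced. Rotate the overlay to verify that it reaches farther, and add molecules if it does not.

Finally, put both cells in a common setting and investigate any doubled axis.

Write "isostructural" only if neither program leaves molecules unmatched, quoting x, the match count, RMSD, atoms and tolerances. Otherwise, explain what is shared and where the packings diverge.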